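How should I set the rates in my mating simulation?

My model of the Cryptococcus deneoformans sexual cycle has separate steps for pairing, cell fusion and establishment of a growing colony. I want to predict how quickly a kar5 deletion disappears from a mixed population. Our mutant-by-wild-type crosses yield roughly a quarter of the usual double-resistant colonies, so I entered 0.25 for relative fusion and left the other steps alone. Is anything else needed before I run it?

That penalty probably belongs under establishment. Your plates combine fusion with outgrowth, and carrying both markers in a dikaryon does not ensure growth. Karyogamy often comes early in this species, so one kar5 parent can depress recovery despite normal cell fusion.

Make one partner fluorescent and measure the fraction of joined pairs sharing signal at 24 hours. Divide by the wild-type fraction to get your fusion parameter, F. If pairing is unchanged, set relative establishment to 0.25/F. That value is inferred, so check it by following individual fusion products.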